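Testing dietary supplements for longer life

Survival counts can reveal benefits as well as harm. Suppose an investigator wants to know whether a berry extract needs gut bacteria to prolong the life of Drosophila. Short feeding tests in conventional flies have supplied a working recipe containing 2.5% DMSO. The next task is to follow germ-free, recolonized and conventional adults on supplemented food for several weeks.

Reduce the solvent before beginning. Although conventional adults may tolerate 2.5% DMSO, it can kill germ-free ones and conceal a benefit, which no solvent-free control can recover. Give all treated groups 0.25% instead, diluting fully dissolved extract stocks 400-fold into food. Support for this level is limited, so pilot it against solvent-free food, ideally for the whole duration. Include both controls in every microbial condition, since flies given bacteria back may still be sensitive. If the vehicle shortens life, reduce it further. Otherwise, compare the extract's gains over each condition's own vehicle.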